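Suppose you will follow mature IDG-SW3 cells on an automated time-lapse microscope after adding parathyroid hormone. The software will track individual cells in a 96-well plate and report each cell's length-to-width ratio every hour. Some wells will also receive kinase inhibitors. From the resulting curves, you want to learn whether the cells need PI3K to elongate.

**1. The usual design, one inhibitor per kinase, lets the choice of drug decide the answer. How does that happen here?**

In these cells, LY294002 blocks hormone-induced elongation, while the more selective PI3K inhibitor wortmannin does not. Either drug alone would give convincing curves, but they would lead to opposite conclusions. Tracking more cells cannot repair that.

**2. What should go on the plate?**

Include both drugs, which are chemically unrelated, in the first run. Titrate LY294002 up to 25 µM and wortmannin up to 1 µM, alongside vehicle controls with and without hormone. Schedule pauses to replenish the wortmannin, since it can decay. Lyse matching wells near the first and last frames, and measure phospho-Akt to confirm that each drug keeps PI3K suppressed.

**3. How should you read the curves?**

Start with phospho-Akt. If it persists or returns, correct the dosing and record again. Once both drugs hold it down, call PI3K required only if both flatten the elongation curve. If LY294002 alone does so, turn your attention to its other targets.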